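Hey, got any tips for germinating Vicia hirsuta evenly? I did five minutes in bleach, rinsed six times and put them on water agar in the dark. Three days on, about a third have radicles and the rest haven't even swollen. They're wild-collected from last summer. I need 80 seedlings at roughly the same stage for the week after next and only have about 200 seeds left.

Scarify them. Seeds that haven't swollen after three days almost certainly have water-impermeable coats, which is normal for wild Vicia hirsuta, and bleach does little to open them. You can confirm this by nicking ten of the unswollen seeds on your plates. They should be plump by tomorrow, and you can then rescue the rest as spares.

With only 200 left, I'd do it by hand:

- Nick each coat with a scalpel, or rub it on fine sandpaper until a pale spot just shows. Stay away from the hilum, since the radicle lies close by. Forceps or a strip of sticky tape will stop the seeds escaping.
- Sterilise in about 1% sodium hypochlorite for two to three minutes and rinse six times. Keep it brief, as bleach can now get inside.
- Soak in sterile water for four to six hours, then nick any that show no swelling again.
- Spread on 0.8 to 1% water agar, about 20 per plate to contain any mould, and keep at 4°C in the dark for three days to even them up.
- Move to about 20°C in the dark, with plates inverted or upright so that the roots stay out of the agar. Expect radicles in two to three days.

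Start about a week before you need freshly germinated seedlings. If the rescued seeds germinate well, treat about 150 and keep 50 back, which lets you choose the best matched 80. Any that race ahead can wait at 4°C for a couple of days.

If nicking is too fiddly, concentrated sulphuric acid both scarifies and sterilises. Try 10, 20 and 30 minutes on a few dry seeds first, using a fume hood, gloves and eye protection, then drain the acid and tip the seeds into plenty of cold water before rinsing well.

Should seeds swell but stay firm without sprouting, give them a week in the cold. Those that turn mushy are dead, so make up the numbers from your reserve.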